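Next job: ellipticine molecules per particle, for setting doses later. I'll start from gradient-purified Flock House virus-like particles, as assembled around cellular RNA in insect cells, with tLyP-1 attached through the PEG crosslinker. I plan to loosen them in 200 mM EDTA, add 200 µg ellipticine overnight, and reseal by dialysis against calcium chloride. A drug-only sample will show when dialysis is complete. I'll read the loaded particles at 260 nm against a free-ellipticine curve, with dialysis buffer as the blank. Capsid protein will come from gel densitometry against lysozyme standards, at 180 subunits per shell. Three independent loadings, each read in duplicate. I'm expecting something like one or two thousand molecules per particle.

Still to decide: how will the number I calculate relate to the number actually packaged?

I need to work out what absorbs at 260 nm in this sample. The standards contain only ellipticine, and the blank is only buffer, but the particles contain cellular RNA, which absorbs maximally there. Loosening with EDTA shouldn't remove most of it, and dialysis will retain it. The drug-only sample can't reveal this contribution.

How big is it? A shell holds roughly 4,000 to 5,000 nucleotides. At roughly 8,000 per molar per centimetre each, that gives 30 to 40 million per molar of particles, with protein adding several million. Ellipticine's coefficient at 260 nm, away from its main peak near 300 nm, is on the order of 20,000. So a particle containing no drug could read as roughly two thousand molecules. That is as large as the entire loading I expect, and a failed loading could look like a success. Repeats would reproduce the error.

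Would scattering or particle absorbance at longer wavelengths matter too? I'm not reading at 310 or 495 nm, and RNA absorbs very little at either. Scattering from unaggregated 30 nm shells should be a minor addition beside the RNA band at 260 nm. Lysozyme may also stain differently from capsid protein, but I'd expect an error of tens of percent, which is unlikely to cancel the background reliably.

My calculated number will therefore be too high, plausibly two to threefold if the true loading is one or two thousand, and much more if loading is poor. Doses based on it would contain less ellipticine than intended. I'd disrupt the particles, extract the drug, and quantify it by HPLC or near 300 nm against standards in the same solvent, checking recovery with a spike. I'd also take drug-free tLyP-1 particles through the same EDTA, dialysis and extraction steps as a protein-matched blank.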